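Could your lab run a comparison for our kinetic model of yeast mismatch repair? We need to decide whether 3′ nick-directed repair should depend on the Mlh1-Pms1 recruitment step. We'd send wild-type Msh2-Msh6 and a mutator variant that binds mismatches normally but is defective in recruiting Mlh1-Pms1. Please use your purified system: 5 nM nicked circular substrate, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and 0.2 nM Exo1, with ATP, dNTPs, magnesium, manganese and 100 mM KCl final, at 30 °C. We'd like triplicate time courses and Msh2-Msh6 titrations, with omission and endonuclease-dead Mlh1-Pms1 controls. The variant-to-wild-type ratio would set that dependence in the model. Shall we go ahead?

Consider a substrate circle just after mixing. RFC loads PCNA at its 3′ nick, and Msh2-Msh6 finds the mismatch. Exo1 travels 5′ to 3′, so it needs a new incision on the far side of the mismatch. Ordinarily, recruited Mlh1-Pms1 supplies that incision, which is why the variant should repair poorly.

But must it do so in this tube? A variant defective in recruitment may retain a weak contact with Mlh1-Pms1, and a favourable buffer could make that contact sufficient. Repair would still require both proteins and an active endonuclease, so every control would look right. Contacts among proteins and DNA often depend on ionic strength, and you would be fixing a model parameter at just one value of it. Argument cannot tell us whether this variant is sensitive to that choice.

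There is an empirical warning, although the evidence is thin. A recruitment-defective Msh2-Msh6 can repair like wild type at 100 mM KCl yet fall behind at 140 mM, where wild type remains active. Stabilization of weak contacts at lower salt is only a possible explanation.

Please send both proteins, but we would run the triplicate comparison side by side at 100 and 140 mM total KCl, counting salt from the protein stocks. If wild type weakens at 140 mM, we will use the highest intermediate concentration that preserves its activity. Should the ratio fall as salt rises, the 100 mM value must not set your model's dependence.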